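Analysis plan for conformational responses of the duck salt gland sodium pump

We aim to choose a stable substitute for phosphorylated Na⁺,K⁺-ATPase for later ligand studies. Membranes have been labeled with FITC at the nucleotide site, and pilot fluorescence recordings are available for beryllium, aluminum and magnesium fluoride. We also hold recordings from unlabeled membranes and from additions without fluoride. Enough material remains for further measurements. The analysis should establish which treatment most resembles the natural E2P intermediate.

These traces arise because domain movements alter the dye's surroundings, but anything that quenches the dye also changes them. Aluminum fluoride can quench FITC strongly and nonspecifically, so ranking all three responses could suggest a conformation that does not exist. Our controls would miss this because neither combines dye with complex. Demonstrating inhibition would not exclude it either.

1. We will exclude aluminum fluoride from the fluorescence comparison and examine that state structurally.
2. We will stir about 7 µg/mL labeled membranes in potassium-free buffer containing 1 mM MgCl₂ at pH 7.0 and 37 °C, exciting at 495 nm and reading at 515 nm.
3. We will form the true E2P reference with 5 mM MgCl₂ and 5 mM phosphate.
4. Fresh cuvettes will receive either 1 mM BeSO₄ with 4 mM NaF or 5 mM MgCl₂ with 10 mM NaF. Recordings will cover at least seven half-times.
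5. After correcting for dilution and drift, we will calculate 100 × (plateau − baseline)/baseline. We will favor the analog closest to the reference in sign and size.
6. We will compare fluorescence half-times with those of inhibition or phosphorylation, treating agreement within about twofold as supportive. Activity assays will use p-nitrophenyl phosphate because labeling blocks ATP binding.
7. We will add every complete mixture to free dye and denatured labeled membranes, tracking pH because acid dims fluorescein. Any response indicates interference. Aluminum fluoride will be readmitted only if it passes at a fully inhibitory concentration. We will not subtract quenching, since free and bound dye may differ.

Our expectations rest on the gastric pump alone and need checking here. They are rises of just under a tenth with phosphate and beryllium fluoride, and a slower fall of similar size with magnesium fluoride. A rise would fit shielding by the actuator domain, and a fall would fit its separation from the nucleotide domain. Neither will establish whether the extracellular gate is open.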